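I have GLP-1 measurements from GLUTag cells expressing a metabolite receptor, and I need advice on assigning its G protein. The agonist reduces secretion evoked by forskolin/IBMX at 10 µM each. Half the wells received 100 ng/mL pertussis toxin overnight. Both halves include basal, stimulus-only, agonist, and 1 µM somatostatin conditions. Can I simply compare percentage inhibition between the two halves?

Yes, go ahead. Forskolin/IBMX becomes misleading when the blocker is the Gq inhibitor YM-254890, which depresses that response by itself and makes the phorbol ester PMA a better stimulus. You used pertussis toxin, which spares forskolin/IBMX-evoked release in these cells, so your design is appropriate.

Within each half, calculate inhibition as 100 × (1 − secretion with agonist / stimulus-only secretion). Check that the toxin relieved somatostatin's inhibition. If it also weakens your agonist's effect across independent experiments, you have evidence that the receptor acts through Gi/o.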